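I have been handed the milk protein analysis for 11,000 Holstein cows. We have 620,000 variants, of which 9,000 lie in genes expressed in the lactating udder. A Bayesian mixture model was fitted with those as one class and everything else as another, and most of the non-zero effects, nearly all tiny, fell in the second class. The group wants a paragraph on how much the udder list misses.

I can't write that paragraph yet. Tiny effects are hard to locate, so BayesRC can credit linked outside variants even when a list contains every causal one. With several thousand causal variants, that could mean hundreds or thousands of misplaced effects. I'll simulate phenotypes on our cows' genotypes, matching heritability and keeping our classes, with all causal variants inside, then progressively more outside. I'll refit replicates and report every scenario matching our counts. If the all-inside scenario matches, the counts establish no omissions, though they don't prove the list complete.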